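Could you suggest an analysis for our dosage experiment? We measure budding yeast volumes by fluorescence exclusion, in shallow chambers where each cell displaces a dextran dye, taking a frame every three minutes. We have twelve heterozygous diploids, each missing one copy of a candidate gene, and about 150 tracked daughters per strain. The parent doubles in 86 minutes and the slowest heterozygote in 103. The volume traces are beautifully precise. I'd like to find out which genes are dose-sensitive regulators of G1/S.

Use those precise volumes to match cells at birth, and then let the time stamps decide. In diploids, as in haploids, a daughter's G1 length at a given birth size barely responds to growth rate over your range. Your slowest strain would lose about a sixth of its log volume gain with perfectly normal timing. However well measured, that would pass for a weakened inhibitor, or could conceal a late exit.

First, drop daughters born in the final 100 minutes, and make sure 100 per strain remain. For each heterozygote, lay ten equal-width bins across the birth sizes where its central 80% overlaps the parent's. Its score is the average, over bins, of its median G1 time minus the parent's. Combine per-bin rank-sum tests with Fisher's method, starting at P < 0.001, and require a shift larger than you see between parent replicates.

Then return to the volume traces. A true shortening should also reduce gain. Confirm candidates with 300 daughters.

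I am assuming that genetic and nutritional slowing behave alike, so also check that the parent's size-matched timing holds in your chambers on slower carbon sources.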